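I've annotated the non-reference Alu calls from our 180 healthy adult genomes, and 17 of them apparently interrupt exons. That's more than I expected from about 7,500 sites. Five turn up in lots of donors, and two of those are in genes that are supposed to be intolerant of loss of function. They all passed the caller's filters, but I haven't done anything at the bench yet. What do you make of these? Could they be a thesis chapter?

Seventeen isn't an excess. Coding sequence makes up just over 1% of the genome, so random placement of 7,500 insertions would put roughly 80 there, and more if you count UTRs. Your number looks like the usual depletion by selection.

I expect the five common ones are mostly in UTRs, noncoding exons or minor isoforms, which would explain their presence in constrained genes. Next likeliest are intronic insertions with imprecise breakpoints, followed by recurrent mapping artefacts.

Reannotate against MANE Select coding sequence, check exon usage in GTEx, and look for matches in gnomAD-SV and 1000 Genomes. For any coding hits, check whether they're in the last exon, where they may escape nonsense-mediated decay. Set aside calls within about 200 bp of a RepeatMasker 7SLRNA annotation. Alu descends from 7SL RNA, so these loci can mimic insertions and slip past an Alu-only mask. Such errors are rare overall, but matter in a short list of gene disruptions. Then inspect all 17 in IGV for split reads at both junctions, a poly(A) tail and a target-site duplication of about 7 to 20 bp. Be suspicious if nearly everyone is called heterozygous, or if a call rests only on read pairs within a fragment length of a reference Alu.

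Test the survivors by flanking PCR in carriers and noncarriers, looking for a band about 300 bp larger, and sequence the junctions. Start with the two in constrained genes.

The list alone is probably a section, but a demonstrated effect on splicing or expression could make a chapter, so find out now whether you can get donor RNA. Failing that, build the chapter around selection across all 7,500 sites, using these as validated examples.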